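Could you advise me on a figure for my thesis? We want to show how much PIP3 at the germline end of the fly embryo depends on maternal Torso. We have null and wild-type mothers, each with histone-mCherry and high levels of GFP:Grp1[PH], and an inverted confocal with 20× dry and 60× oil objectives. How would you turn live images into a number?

Start with the fact that one genotype will have a great deal of sensor and presumably little for it to detect. Spare sensor can end up on secondary partners, so its distribution may look convincing while saying little about the intended one.

In your nulls, expect both poles to stay bright, and the signal perhaps to extend further than normal. Other lipids may be holding it there, but that hasn't been tested. An overview at 20× could thus understate the dependence on Torso, or even reverse it.

Take your number from individual pole buds, comparing each rim with its own cytoplasm. Glue the embryos posterior end down and use the 60× objective to collect 20 µm from the coverslip, in 1 µm steps, every 30 seconds. Segment buds and nuclei. Cytoplasm is the eroded bud minus its nucleus, and membrane is the dilated bud minus the eroded one, keeping pixels above 105% of the mean perinuclear cytoplasm. Divide the raw membrane mean by the cytoplasmic mean, and average the buds within each embryo. This is a relative readout, so it won't give a percentage of PIP3 lost.

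For the figure, align on cycle 10 metaphase and show the preceding 300 seconds. The evidence is slim, but expect the genotypes to overlap 150 seconds before metaphase and the nulls to be lower at metaphase. Commit beforehand to testing that frame.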